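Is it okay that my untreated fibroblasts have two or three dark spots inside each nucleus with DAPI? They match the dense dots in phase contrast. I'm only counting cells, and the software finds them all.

Yes, that's normal. Those spots are almost certainly nucleoli, where ribosomes are assembled. They are packed with RNA and protein but contain relatively little DNA, so they look dark with DAPI and dense in phase contrast. Two or three per nucleus is typical for fibroblasts, and their number and size vary from cell to cell.

Since the software finds all your nuclei, you can carry on with your current staining and settings. If it ever starts splitting a nucleus around the spots, turn on the fill holes option or add a little smoothing before thresholding.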